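What happens to an analysis when its inclusion rule excludes real cases? Food-plant surveys often fingerprint Listeria innocua with two DNA-cutting enzymes. Some persistent strains yield nothing with one enzyme, possibly owing to methylation, so requiring both fingerprints understates persistence. Such errors remove a whole class, and more sampling won't cancel them.

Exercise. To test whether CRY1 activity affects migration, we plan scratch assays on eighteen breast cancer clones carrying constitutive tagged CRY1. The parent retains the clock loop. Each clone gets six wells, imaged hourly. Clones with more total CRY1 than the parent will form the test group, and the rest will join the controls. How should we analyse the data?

Solution. Examine the grouping before choosing a statistical test. Extra protein, like the second fingerprint, is something that real positives may lack. The damage goes further here, because rejects become controls, which could hide a migration effect.

A stable clone can repress CRY1 targets more strongly and make over tenfold more CRY1 mRNA, yet hold less total protein than its parent. Feedback on native CRY1 and the protective PER proteins is the probable reason, though evidence is limited.

Never make increased protein a condition of membership. Before viewing migration, define the test group by full-length tagged protein, however faint, and DBP repression beyond control variation. Use empty-vector clones as controls. Average the six wells for each clone, and compare groups with clones as the replicates.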